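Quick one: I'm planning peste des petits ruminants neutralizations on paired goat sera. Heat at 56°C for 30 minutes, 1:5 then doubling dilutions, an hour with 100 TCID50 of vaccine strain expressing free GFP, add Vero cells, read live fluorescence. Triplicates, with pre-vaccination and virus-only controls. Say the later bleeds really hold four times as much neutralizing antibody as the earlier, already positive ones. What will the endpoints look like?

The endpoint is the dilution at which antibody becomes too scarce to stop a fixed dose of virus, so four times as much antibody should reach that point at four times the dilution. The question is whether anything else treats the two bleeds differently.

The reporter is one candidate. Free GFP is made inside infected cells and does not decorate the H or F glycoproteins, so it shouldn't alter what the antibodies bind. Fluorescence can reveal small foci before cytopathic effect is obvious, and the insert could slow growth slightly, so absolute titres might differ from a conventional test, perhaps by roughly one dilution. However, both bleeds meet the same virus and scoring rule. To erase a fourfold difference, the bias would have to differ between them by two whole dilutions, and there is no good reason to expect that.

The other candidate is serum concentration, since the earlier bleed reaches its endpoint in wells containing more goat serum. Nonspecific inhibition or toxicity would therefore not cancel perfectly, and could inflate a weak early titre. That matters mainly around 1:5 or 1:10. Heating removes complement activity, and your pre-vaccination sera will show whether any background extends far enough to matter. For clearly positive sera it should be minor.

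Expect the later bleeds to have endpoints about two doubling dilutions higher, for example 1:40 becoming 1:160, with wells dark at low dilutions and green beyond the endpoint. Because the steps are discrete and wells near the endpoint vary, some pairs will show one or three steps, but the results should centre on fourfold. Run each pair on the same plate, read them on the same day, and extend the series far enough to bracket the later titre.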